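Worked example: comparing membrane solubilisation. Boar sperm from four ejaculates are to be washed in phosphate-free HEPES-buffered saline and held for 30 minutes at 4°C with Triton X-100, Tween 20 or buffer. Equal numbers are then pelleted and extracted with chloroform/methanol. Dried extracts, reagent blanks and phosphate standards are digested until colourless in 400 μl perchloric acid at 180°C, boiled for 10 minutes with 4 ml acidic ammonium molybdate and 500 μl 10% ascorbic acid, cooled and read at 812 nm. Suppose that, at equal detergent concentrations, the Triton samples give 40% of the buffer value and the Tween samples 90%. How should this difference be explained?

Triton X-100 has solubilised much more of the sperm membrane than Tween 20. The assay measures phospholipid remaining with the pelleted cells, so Triton removed about 60% and Tween about 10%, relative to buffer.

Chloroform/methanol extraction separates lipids from DNA and most water-soluble phosphorus compounds. Digestion releases the lipid phosphorus as inorganic phosphate, which forms a blue complex with molybdate and ascorbate. Since most phospholipids contain one phosphorus atom and the cell numbers are equal, absorbance tracks the phospholipid retained per cell.

Could detergent carried into the extracts have produced the difference instead? It would have to contribute phosphorus or survive to disturb colour development. Neither detergent contains phosphorus, and most is discarded with the supernatant. Intact surfactants can interfere with molybdate assays, but the remainder here is oxidised along with the lipids in perchloric acid at 180°C, before any molybdate is added. Carryover therefore cannot reasonably explain 40% against 90%.

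The explanation lies in the detergents' structures. Triton has a compact hydrophobic group and a fairly short polyoxyethylene chain. It inserts into bilayers, crosses them readily and breaks them into mixed micelles, which stay in the supernatant. Tween 20 has a much bulkier hydrophilic head, crosses bilayers slowly and extracts little lipid during 30 minutes in the cold.

The 40% remaining after Triton is also reasonable. Ordered regions rich in sterols and sphingolipids resist cold Triton, and some internal membrane lipid may remain associated with the mitochondrial sheath and other sedimenting structures.

Report each treatment as a percentage of the buffer value from the same ejaculate, with the spread across the four ejaculates, which will indicate whether Tween's small effect differs from zero. At this concentration and temperature, Triton is the choice for stripping membranes, while Tween leaves most phospholipid in place.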